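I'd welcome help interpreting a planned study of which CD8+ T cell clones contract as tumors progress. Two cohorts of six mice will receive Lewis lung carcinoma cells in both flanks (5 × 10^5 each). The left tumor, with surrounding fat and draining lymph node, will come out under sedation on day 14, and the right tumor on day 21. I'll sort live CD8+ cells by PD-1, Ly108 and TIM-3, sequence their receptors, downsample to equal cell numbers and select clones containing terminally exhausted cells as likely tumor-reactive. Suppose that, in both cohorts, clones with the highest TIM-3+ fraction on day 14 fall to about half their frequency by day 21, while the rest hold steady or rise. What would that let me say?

I am treating the left tumor as a stand-in for the right on day 14, which is reasonable for expanded clones because both tumors share antigens and a circulating T cell pool. Could surgery then prime new clones that distort the right tumor? Priming, expansion and migration take roughly five to seven days, so newcomers would be arriving mostly near the end. The operation also removes the antigen source and its draining node, and the same antigens have already been available for two weeks. To halve frequencies by dilution, newcomers would have to make up about half the day 21 population, and they would dilute the other established clones too. Those hold steady or rise, so I find this explanation unlikely.

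Next I consider sampling. A clone seen twice can easily score 100% TIM-3+ and then appear to shrink because it was lucky to be sampled initially. At 50 cells, counting error is only roughly 14%, well short of a halving. I would check that the pattern holds among well-sampled clones of similar starting size, and I expect it will, since TIM-3-rich clones have proportionally fewer Ly108+ progenitors to replenish them.

Finally, frequency measures a share. If the total CD8+ infiltrate doubled during the week, a clone could halve in frequency without losing cells. Equal downsampling does not resolve that, so absolute loss would need total cell counts, but the difference between clones would remain.

I would say that, among likely tumor-reactive clones, a high TIM-3+ fraction on day 14 reproducibly predicts relative contraction by day 21 in this paired-tumor model. That fits terminally differentiated clones sustaining themselves less well than clones retaining progenitors. It would not establish that TIM-3 causes the decline, or distinguish death from reduced proliferation or recruitment.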